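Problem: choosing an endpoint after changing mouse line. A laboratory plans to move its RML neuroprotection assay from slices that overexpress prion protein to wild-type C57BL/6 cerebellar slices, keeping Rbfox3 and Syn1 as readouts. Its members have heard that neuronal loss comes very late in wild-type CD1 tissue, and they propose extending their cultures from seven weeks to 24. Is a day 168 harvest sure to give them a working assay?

No, although it is a sensible first date to test. In CD1 cerebellar slices, RML load plateaus near day 77, while Rbfox3 and Syn1 loss becomes detectable only around day 140. The likeliest explanation is that replication proceeds at the live-mouse pace and degeneration follows weeks after the plateau. Expect a delay in C57BL/6 too, but measure its length. Whether a drug effect can be resolved that late also needs checking.

Titrate the inoculum and pilot two preparations at the intended dose. Compare untreated infected slices with age-matched slices given uninfected homogenate and with infected slices given a known anti-prion compound. On days 84, 112, 140 and 168, measure the granule layer area stained for each marker. Keep spare slices for later harvests and a backup batch in case cultures die. Do not count on glial markers to announce the damage.

Adopt days 140–168, with day 168 primary, if the pilot shows loss and rescue there. Otherwise, hold the screen until you have found a harvest that shows both.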